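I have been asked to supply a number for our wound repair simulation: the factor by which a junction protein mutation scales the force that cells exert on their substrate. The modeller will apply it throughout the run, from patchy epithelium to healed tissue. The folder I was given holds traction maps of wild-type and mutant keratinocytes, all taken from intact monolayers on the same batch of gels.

Dividing mutant by wild type would give me a factor for healed tissue only. Normal epithelial cells can lose around two thirds of their traction between 80% coverage and closure. If the mutant stays at a middling level, it would be weaker before closure and stronger afterwards, and my factor would push the early simulation in the wrong direction. Support for that pattern is limited, so I need to measure it in these cells.

I will pilot seeding densities that bring both genotypes to about 80% and to full closure after equal culture time. All four conditions will run together, two or three gels apiece, on at least three occasions. Fields with small gaps will stay out of the closed group.

Using fixed reconstruction settings, I will take root mean square traction over cell-covered area and average by gel, then by experiment. Next come ln(mutant/wild type) for each state and a confidence interval on their difference. If the effect depends on state, I will add intermediate coverages and give the modeller a traction-versus-coverage curve for each genotype.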